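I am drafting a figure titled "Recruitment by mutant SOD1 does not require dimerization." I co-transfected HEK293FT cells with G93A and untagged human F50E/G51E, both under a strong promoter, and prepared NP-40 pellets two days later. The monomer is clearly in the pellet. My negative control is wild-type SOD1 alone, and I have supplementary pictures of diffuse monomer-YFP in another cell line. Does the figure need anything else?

It needs a lane containing untagged F50E/G51E without G93A, and that lane may overturn your title. Although nearly native when purified, this monomer pellets about as heavily as A4V after two days of overexpression in your cells. Wild type cannot stand in for it. Nor can the pictures, because a protein can be detergent-insoluble without forming visible inclusions, and you changed both tag and cell line.

Repeat the extraction on cells expressing only the monomer, at the level it reaches in your co-transfections. Put wild-type and A4V standards beside it and express each as a pellet-to-supernatant ratio. Your current readout is usable only if the monomer resembles wild type.

If it sits well above that, collect samples with and without G93A at 24 and 48 hours. Describe any difference as an effect of co-expression, without subtracting a fixed baseline.

To argue for association, treat cells expressing fluorescent fusions with 0.1% saponin for 30 minutes, fix them, and look for monomer held in G93A inclusions. Include each fusion alone, and require the result to survive a tag swap.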